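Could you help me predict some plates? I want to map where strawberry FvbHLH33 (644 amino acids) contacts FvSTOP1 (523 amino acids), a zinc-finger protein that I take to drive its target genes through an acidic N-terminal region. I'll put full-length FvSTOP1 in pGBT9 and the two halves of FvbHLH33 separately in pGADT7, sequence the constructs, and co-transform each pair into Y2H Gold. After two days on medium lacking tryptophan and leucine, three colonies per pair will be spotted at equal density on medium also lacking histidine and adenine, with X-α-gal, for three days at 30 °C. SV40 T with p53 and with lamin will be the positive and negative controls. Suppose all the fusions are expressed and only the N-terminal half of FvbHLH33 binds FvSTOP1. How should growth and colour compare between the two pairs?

The deciding feature is which protein carries the DNA-binding domain. In pGBT9, full-length FvSTOP1 is fused to the Gal4 DNA-binding domain and brought directly to the reporter promoters. Acidic activation regions generally work well in yeast, so if yours functions as you think, this bait should switch on HIS3, ADE2 and MEL1 without any partner. Low expression from pGBT9 and double selection can suppress weak background, but are unlikely to silence a real activation domain. The T antigen controls would behave normally and miss this, because neither contains your bait.

Test FvSTOP1 with empty pGADT7 first. If that grows, move FvSTOP1 into pGADT7 and use the FvbHLH33 halves as baits, checking each for autoactivation too, or remove the acidic region, accepting that it might contain the contact site.

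As designed, I expect both pairs to grow and turn blue. The N-terminal pair might be somewhat stronger, but the non-binding C-terminal pair should also look positive, so these plates would not reliably locate the contact.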